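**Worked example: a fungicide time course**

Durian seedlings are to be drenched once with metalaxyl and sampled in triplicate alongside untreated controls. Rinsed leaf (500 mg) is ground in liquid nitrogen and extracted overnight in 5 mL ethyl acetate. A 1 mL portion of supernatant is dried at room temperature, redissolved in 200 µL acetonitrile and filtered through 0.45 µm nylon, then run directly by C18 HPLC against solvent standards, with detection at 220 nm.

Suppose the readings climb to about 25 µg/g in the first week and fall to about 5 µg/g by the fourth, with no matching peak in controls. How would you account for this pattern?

The absence of a matching peak in controls supports assigning the signal to metalaxyl. The injected solution represents 0.1 g of leaf in 0.2 mL, so the readings correspond to about 12.5 and 2.5 µg/mL, both comfortably measurable at 220 nm.

Could losses during preparation have shaped the curve? Metalaxyl is a neutral compound that dissolves readily in ethyl acetate and acetonitrile, so overnight extraction of powdered leaf should recover most of it. It barely evaporates at room temperature and has little tendency to stick to nylon from acetonitrile. Any modest loss would lower all time points by a similar proportion. Producing a fivefold decline would require recovery to collapse in the later samples, and nothing here suggests that.

Metalaxyl is systemic, entering roots and travelling upward with the transpiration stream. Early on, delivery to the leaves exceeds removal. The supply then dwindles through leaching and microbial breakdown in the soil, while the plant metabolises the compound and new growth dilutes it.

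**The pattern reflects root uptake and xylem transport into leaves during the first week, followed by a real decline of about 80% as metabolism and growth outpace the fading supply.**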